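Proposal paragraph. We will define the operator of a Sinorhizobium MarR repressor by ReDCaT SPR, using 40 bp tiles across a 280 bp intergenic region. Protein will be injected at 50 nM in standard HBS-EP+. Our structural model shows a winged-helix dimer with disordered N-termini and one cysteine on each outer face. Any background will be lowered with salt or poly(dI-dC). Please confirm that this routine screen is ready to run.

Review. The plan treats response as a count of bound dimers, although the instrument measures mass and the protein has reactive groups facing outward. Units that can fasten onto each other may arrive in clusters, making poor binding sites look as good as real ones.

These two cysteines are too distant to meet within a dimer, but each could reach another dimer in a buffer without reductant. One per monomer can suffice for an oxidized MarR repressor to respond strongly on every tile, probably through disulfide-linked multimers, with specificity appearing only after reduction. We don't know how common this is. If it happens here, you would call it background, and neither salt nor poly(dI-dC) breaks a disulfide.

I would approve the screen after three changes. Put fresh 1 mM DTT in the running and dilution buffers from the start. Replace the single concentration with 10, 100 and 1,000 nM, adding an unrelated probe, because specific binding may be weak: at a KD of 300 nM, 50 nM fills only about a seventh of the sites. Finally, make oxidation the first thing tested if all tiles respond, by repeating with pre-reduced protein. Move to salt or competitor only if reduction changes nothing.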